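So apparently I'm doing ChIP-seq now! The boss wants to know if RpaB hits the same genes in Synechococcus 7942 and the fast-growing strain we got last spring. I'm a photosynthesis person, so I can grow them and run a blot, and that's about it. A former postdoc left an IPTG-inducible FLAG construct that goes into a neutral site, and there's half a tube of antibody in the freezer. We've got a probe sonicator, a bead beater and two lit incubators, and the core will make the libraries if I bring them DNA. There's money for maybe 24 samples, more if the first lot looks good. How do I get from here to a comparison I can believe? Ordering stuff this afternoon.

Get ChIP-qPCR working in both strains before paying for libraries. Today, order anti-FLAG M2 antibody (one lot for everything), protein G magnetic beads, formaldehyde, glycine, protease inhibitors, RNase A, proteinase K, 0.1 mm glass beads, cleanup columns, qPCR mix, Phos-tag gels, IPTG and your selection antibiotic. Add primers for the hliA promoter, a known target, and two unbound regions, matching both genomes.

- Sequence the construct, introduce it into both strains and confirm segregation by PCR, allowing about a month. If your fast grower is UTEX 2973, plan on conjugation, as it isn't naturally transformable.
- Try 0, 10, 100 and 1,000 µM IPTG overnight, choosing the lowest dose that gives clear bands and a higher one that gives visibly more protein. Use both in each strain, since one dose may not suit both.
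- Even with matching bands, unequal phosphorylation can hide sites in either strain. This varies between regulators, so check RpaB by blotting cold, unfixed, unboiled extracts from a Phos-tag gel, where the phosphorylated form runs slower.
- Grow 50 to 100 mL to OD750 around 0.4, with matched light, temperature and CO2. Fix with 1% formaldehyde for 15 minutes, add 125 mM glycine, wash cold and freeze. Keep the growth illumination until fixed, because RpaB binding changes within minutes of a light shift.
- Bead beat cold, then sonicate on ice to 200 to 500 bp, checking de-crosslinked DNA on a gel. Save 5% as input.
- Incubate overnight at 4°C with about 5 µg antibody, capture on beads, wash, elute, reverse crosslinks at 65°C, digest RNA and protein, and purify.

Look for at least fivefold hliA enrichment, absent in untagged cells. If it's weak, try lower light first, then more IPTG. Ask the core for its minimum, usually a few nanograms, and 5 to 10 million reads each.

For each strain, split three independent cultures between the doses and sequence the six ChIPs, one input per culture, two untagged pulldowns and one uninduced pulldown. That uses all 24 libraries. Put further money toward repeats or a high-light comparison, which is worthwhile if that's where the growth advantage appears.

Have the core map each strain to its own genome, call peaks with MACS and compare enrichment at corresponding promoters, treating non-promoter peaks separately. Believe differences that hold across replicates and doses and in qPCR on fresh cultures, since peak lists alone exaggerate them. Consider your phosphorylation results before calling any site strain-specific.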